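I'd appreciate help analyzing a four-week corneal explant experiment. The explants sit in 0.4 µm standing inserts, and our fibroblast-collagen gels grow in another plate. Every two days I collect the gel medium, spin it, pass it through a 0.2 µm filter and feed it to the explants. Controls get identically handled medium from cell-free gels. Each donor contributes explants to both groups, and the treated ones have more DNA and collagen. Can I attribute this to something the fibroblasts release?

Extra DNA and collagen come either from an explant's own cells or from cells that join it. The latter is a concern when a fibroblast tissue shares a well with the recipient for weeks, although labs report mixed results and anyone using that layout should check for source cells. Your gels occupy another plate and only filtered medium is transferred, so fibroblasts have no route to the explants. You can use the ordinary analysis without tracing cells.

1. Average the replicate explants within each donor and condition.

2. Calculate treated minus control for each donor, separately for DNA and collagen.

3. Plot those differences and report their mean with a 95% confidence interval. A paired t test is suitable if they are roughly normal, with the number of donors as your sample size.

If the increases hold up, conclude that fibroblast-conditioned medium raises explant DNA and collagen without cell contact. The additional cells are the explants' own. Identifying the responsible change in the medium would be a follow-up experiment.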